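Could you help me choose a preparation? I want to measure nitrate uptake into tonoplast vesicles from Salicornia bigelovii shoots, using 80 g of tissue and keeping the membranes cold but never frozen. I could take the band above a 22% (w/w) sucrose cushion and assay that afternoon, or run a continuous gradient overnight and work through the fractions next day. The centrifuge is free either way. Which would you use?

People often worry about vesicles leaking after a thaw, but yours won't be frozen on either route.

What separates your options is that the quick one decides beforehand where the target will be, using a threshold established in other organisms. Such thresholds quietly assume that the new subject is built like the old. Scoring sleep from gaps in infrared beam breaks works reasonably in lean mice, for instance, yet can hide the extra sleep of obese ones, possibly because wider bodies trip the beams more easily.

Your cushion assumes tonoplast lighter than 1.09 g/mL. In these shoots it bands at an estimated 1.11–1.13 g/mL, around 26–31% sucrose, for reasons that remain unproven. You would throw most of it away, and might blame weak uptake on a feeble transporter.

Take the overnight route, because you can't count on tonoplast being the lightest membrane here. Spin a 20–45% gradient at 100,000 × g for about 14 hours at 4°C. Measure the density of twelve fractions, and locate bafilomycin-sensitive ATPase relative to vanadate-sensitive ATPase and chlorophyll. Pool that peak, and bracket its density with two steps for quicker preparations later. Pumping in these fractions is untested, so before measuring nitrate uptake, look for bafilomycin-sensitive fluorescence quenching that ammonium reverses.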